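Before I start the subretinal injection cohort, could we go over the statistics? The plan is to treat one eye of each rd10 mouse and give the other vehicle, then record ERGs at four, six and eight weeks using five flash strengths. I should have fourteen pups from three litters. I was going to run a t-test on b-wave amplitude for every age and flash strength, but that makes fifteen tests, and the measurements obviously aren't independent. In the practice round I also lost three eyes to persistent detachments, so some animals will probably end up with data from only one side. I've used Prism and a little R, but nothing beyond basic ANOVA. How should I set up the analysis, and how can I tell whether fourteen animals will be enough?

Use a linear mixed model, which handles the repeated measurements and keeps animals with only one usable eye. Fourteen is enough for a large effect, but marginal for a modest one.

1. Choose one primary comparison now, such as treated versus vehicle at six weeks at one bright flash. By eight weeks, rd10 responses may be near noise.

2. Randomize the treated side, and set detachment exclusions in advance, judged blind and ideally by OCT. Report losses by treatment.

3. With lmerTest in R, fit `lmer(log(amp) ~ treatment*age*flash + litter + (1|mouse/eye) + (1|mouse:age) + (1|mouse:eye:age))`, with age and flash as factors. Check the residuals, and set unmeasurable responses to a predefined noise floor instead of dropping them.

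4. Use emmeans for the primary ratio and its confidence interval, with Holm correction for secondary comparisons.

5. Estimate power with `power.t.test(type="paired")`, supplying your smallest worthwhile effect and the SD of between-eye log differences, ideally from your practice injections. For 80% power at a two-sided 0.05, fourteen pairs detect about 0.8 SD and ten detect 1 SD.

Losing 15% of eyes leaves about ten pairs, so add a litter or two if your effect is below 1 SD. If you prefer Prism, a ratio paired t-test on the primary endpoint is defensible, though it drops incomplete pairs.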